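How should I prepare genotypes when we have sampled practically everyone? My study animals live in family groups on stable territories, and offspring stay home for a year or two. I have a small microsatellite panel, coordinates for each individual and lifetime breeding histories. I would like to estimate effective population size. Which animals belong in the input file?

Undispersed offspring cluster within one territory, so thin first-degree pairs only over that distance before estimating sibship Ne in COLONY. Going wider should theoretically increase Ne, yet in a near-census it can shrink the estimate by roughly 40%.

This is thinly documented, so compare several distances against demography: Ne = (kN − 1)/(k − 1 + V/k). Use territorial adults for N, and completed lives for the mean (k) and variance (V) of offspring establishing territories. Pick the distance that agrees across periods. For European wolves, counting packs gives a rough substitute.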